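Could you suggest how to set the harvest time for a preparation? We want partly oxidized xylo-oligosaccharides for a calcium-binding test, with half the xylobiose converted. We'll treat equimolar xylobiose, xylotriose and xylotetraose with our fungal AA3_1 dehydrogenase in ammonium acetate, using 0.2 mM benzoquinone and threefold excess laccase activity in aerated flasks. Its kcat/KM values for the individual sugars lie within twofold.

So little quinone might seem likely to run out, but your aerated laccase system will regenerate it. The harder part is that your target concerns one competitor in a pool, while your numbers describe each substrate with the enzyme to itself. Any timetable built on such numbers is a hypothesis, since neither the competition nor the long incubation went into them.

Here xylobiose is the likely straggler. With an enzyme of this type, the triose and tetraose can react several times faster than the biose in a mixture, despite constants as close as yours. Nobody knows why, and the evidence is largely semi-quantitative and from one enzyme. Still, a calculated harvest could come well before your target.

Close constants, and even matching separate time courses, don't ensure even consumption, so take the time from the mixture itself. Run a small triplicate version with your intended concentrations and acceptor system, starting near 1 mU of dehydrogenase per micromole of total sugar. Sample at 1, 3, 7 and 24 hours. Quantify every sugar and acid by hydrophilic interaction chromatography with evaporative light scattering detection, giving each its own quadratic calibration. Harvest where xylobiose and its acid are equimolar, and record how far the longer chains have gone by then.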